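A gel shift assay is meant to show whether a small molecule makes a protein let go of DNA, judged by how much DNA runs free. But DNA is also freed when the molecule merely stops protein and DNA from clumping, so crediting it all to release exaggerates the effect.

Likewise, nitrite is used to follow bacteria that consume benzene using nitrate. In heavily diluted mixed cultures it can accumulate before any benzene disappears, probably because other residents feed on vitamins in the medium. Both readouts have several sources but are credited to one.

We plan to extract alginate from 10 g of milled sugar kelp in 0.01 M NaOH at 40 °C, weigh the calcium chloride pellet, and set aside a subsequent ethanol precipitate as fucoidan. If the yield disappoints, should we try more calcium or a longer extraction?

Pellet weight, like free DNA or nitrite, responds to more than its namesake. Other precipitated matter corresponds to the unclumped DNA and the early nitrite, so either adjustment could seem to succeed by collecting more impurity.

After such mild extraction, the pellet can hold more fucose, the marker of fucoidan, than mannuronic acid from alginate. Its weight may overstate alginate severalfold, possibly tenfold or more. Alginate can also escape calcium, so locate it before adjusting anything.

1. Wash, dry and weigh both precipitates and the residue.
2. Hydrolyse portions in 72% sulfuric acid at 30 °C, then 4% at 121 °C, for an hour each, alongside a known alginate.
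3. Measure mannuronic acid, guluronic acid and fucose by anion-exchange chromatography.
4. If alginate remains in the residue, try acid pretreatment and carbonate extraction. If it is in the ethanol fraction, revise the precipitation.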